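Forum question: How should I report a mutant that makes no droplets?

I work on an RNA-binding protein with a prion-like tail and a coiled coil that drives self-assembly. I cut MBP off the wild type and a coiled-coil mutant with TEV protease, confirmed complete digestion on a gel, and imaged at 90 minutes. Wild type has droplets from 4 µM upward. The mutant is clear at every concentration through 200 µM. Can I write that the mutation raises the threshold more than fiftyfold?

Best answer: Those images support only "no droplets at 90 minutes; threshold undetermined." Weakly interacting prion-like proteins can stay clear for 10 to 12 hours after complete cleavage, even at concentrations that eventually condense, probably because they nucleate slowly. Your mutant's threshold could be well under 200 µM, so you have neither a lower bound nor a fold change.

If the wells have stayed sealed, put them back on the microscope. Otherwise, repeat both series, taking the mutant to at least 300 µM if you can by concentrating it with MBP attached. Seal immediately after adding TEV so evaporation cannot concentrate the samples, and hold the temperature constant. **Score both proteins at the same time, at least 12 hours later.**

That figure comes from one family of constructs, so look again at 24 hours and keep waiting if droplets are reaching lower concentrations. Check that the objects are round droplets rather than fibrils or aggregates. Then report each apparent threshold as lying between the highest clear and lowest droplet-containing concentrations, with the time, temperature and buffer.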